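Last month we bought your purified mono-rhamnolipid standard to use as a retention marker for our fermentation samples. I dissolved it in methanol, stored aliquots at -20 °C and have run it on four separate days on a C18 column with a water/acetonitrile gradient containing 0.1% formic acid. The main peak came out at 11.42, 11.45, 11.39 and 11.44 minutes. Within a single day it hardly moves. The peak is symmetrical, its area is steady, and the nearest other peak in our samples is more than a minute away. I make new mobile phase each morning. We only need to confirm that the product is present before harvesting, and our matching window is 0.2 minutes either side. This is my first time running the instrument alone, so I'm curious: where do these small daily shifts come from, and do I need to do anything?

Nothing is wrong, and you don't need to change anything. Your four results average about 11.43 minutes and span just 0.06 minutes, which is good reproducibility between days. All sit comfortably inside your window, and the nearest other peak is too far away to cause confusion.

The small shifts usually come from three ordinary things:

1. Each morning's mobile phase is very slightly different. Tiny changes in solvent proportions or formic acid content alter how strongly the column holds the rhamnolipid. This is the likeliest cause, since your retention is steady within a day and moves when the bottles change.
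2. Column temperature can differ between days, especially without an oven. A warmer column generally gives slightly earlier peaks. If you have an oven, keep it at the same setting.
3. Equilibration and pump mixing vary a little with each startup. This mostly affects the first injection, so allow about ten column volumes at starting conditions and run a blank gradient first.

For harvest checks, inject the standard at the start of each session and centre your window on that day's retention time. Let the aliquot reach room temperature before opening, mix it and recap it promptly, since evaporating methanol will concentrate it. It also helps to log retention time, area and starting pressure, so that you know what normal looks like on your instrument.

I'd only investigate if retention began moving steadily in one direction, jumped by more than about 0.2 minutes, or came with split peaks or a pressure change. In that case, remake the mobile phase, purge the pump and check for leaks before suspecting the column. If a fermentation sample ever gives a borderline match, spike a portion with the standard and look for one taller, symmetrical peak.

For a first time running the instrument alone, these are good results, and you can carry on with your harvest checks as planned.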